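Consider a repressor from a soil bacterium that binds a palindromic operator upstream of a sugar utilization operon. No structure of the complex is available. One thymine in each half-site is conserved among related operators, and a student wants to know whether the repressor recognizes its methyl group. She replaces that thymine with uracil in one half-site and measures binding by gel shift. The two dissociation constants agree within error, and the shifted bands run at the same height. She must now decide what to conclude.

Compare cytosine with 5-methylcytosine at the same position, and footprint the complexes, before dismissing the methyl. The uracil test assumes that the complex otherwise stays the same. A protein deprived of a methyl may instead distort the DNA and recover the energy elsewhere, leaving both Kd and gel mobility almost unchanged.

Begin with four duplexes of about 60 base pairs, carrying T:A, U:A, C:G or 5-methyl-C:G at the target. Alter only one half-site. Measure every Kd in replicate, using competition against the labeled reference if weak complexes dissociate in the gel.

Calculate the methyl's contribution as both RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], and judge each against replicate error. At 25 °C, RT is 0.59 kcal/mol, so a fivefold ratio represents about 1 kcal/mol.

Next, label one end of one strand and digest the thymine, uracil and methylcytosine duplexes with DNase I, both free and saturated with repressor. Compare the free lanes first, since substitution alone can change cleavage. Differences confined to the bound lanes indicate an altered complex, while protection of the untouched half-site confirms occupancy.

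If methylating cytosine restores binding with a normal footprint, recognition is supported despite the uracil result. If the uracil footprint is altered, its Kd describes a different complex and cannot isolate the native contribution. An important contact is unlikely when neither comparison shows an effect, binding stays specific and the footprints match. Should both cytosine duplexes lose specific binding, failed rescue is inconclusive, because the swap changes other groups too.

The evidence for this masking is narrow, its frequency is unknown, and compensation is inferred. DNase I neither identifies distortions nor detects them all, and rescue can reflect DNA shape, especially at an operator's center. For now, the student should report that uracil has little net effect on affinity and that contact remains unresolved.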